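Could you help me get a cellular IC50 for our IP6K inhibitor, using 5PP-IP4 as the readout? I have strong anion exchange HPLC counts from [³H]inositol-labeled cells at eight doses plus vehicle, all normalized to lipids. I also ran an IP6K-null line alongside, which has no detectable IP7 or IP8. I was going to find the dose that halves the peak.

That peak arises from 5PP-IP4 plus, apparently, an unidentified co-eluting species. It can be mostly IP6K-dependent in vehicle-treated cells, but full inhibition should leave a remnant, so halving it overstates your IC50.

Using standards, integrate it apart from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which climbs with IP6K loss and would hide inhibition. Then fit (dosed − null)/(vehicle − null) against dose and read off where it reaches 0.5.

This assumes a constant remnant, which is unproven. Check whether your highest doses level off near the null value.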